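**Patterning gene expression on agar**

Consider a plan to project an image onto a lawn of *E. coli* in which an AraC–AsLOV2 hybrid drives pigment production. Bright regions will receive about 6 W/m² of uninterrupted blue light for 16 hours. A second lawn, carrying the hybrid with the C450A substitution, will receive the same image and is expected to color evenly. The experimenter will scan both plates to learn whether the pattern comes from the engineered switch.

AraC bearing an AsLOV2 C450A insert is active in darkness and shuts off under an overnight exposure of this strength, even though its photocycle cysteine is gone. Sustained light might force the domain into its lit conformation, or the light source might add enough warmth to play a part. The second lawn should therefore be expected to show the image too. Anyone requiring an even lawn could blame pigment bleaching and abandon a functioning switch.

To establish a valid control, prepare two lawns of the mutant and two expressing AraC without an insert. Enclose one of each in foil, and place all four under the projector at the working intensity for the entire 16 hours. Compare pigment in the illuminated regions with matching regions on the covered partner. When the mutant changes and plain AraC does not, the mutant is unsuitable as a light-insensitive control. It qualifies only by remaining unchanged.

For this image, use a covered lawn of the switchable strain to define dark output, and use the insert-free pair to assess bleaching and other general effects.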